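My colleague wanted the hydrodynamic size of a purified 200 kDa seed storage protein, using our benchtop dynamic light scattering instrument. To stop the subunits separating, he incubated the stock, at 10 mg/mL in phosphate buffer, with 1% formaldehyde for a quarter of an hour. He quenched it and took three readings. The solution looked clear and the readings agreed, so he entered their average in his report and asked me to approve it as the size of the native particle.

Dynamic light scattering infers size from intensity fluctuations as particles diffuse, and large particles contribute far more light than small ones. A little aggregate can therefore shift the average reproducibly in a clear solution. I cannot approve this value, because 1% formaldehyde, though routine for cells, can aggregate purified protein within 10 minutes. That change happens in the tube, whichever instrument reads it.

The most useful correction is to start again from fresh stock with BS³, which at 1-10 mM normally preserves overall shape for up to an hour. He should make it up immediately beforehand in amine-free buffer near pH 7.4. A sensible first condition is 1 mM for 30 minutes, ended with 20-50 mM Tris, pH 8. Multiplying 1 mM by 200 kDa and dividing by 10 mg/mL gives a 20-fold molar excess, and he should use less reagent if he dilutes the protein.

If he is tied to formaldehyde, he should drop to 0.1% (33 mM), stop after 10-20 minutes with 500 mM Tris, pH 8, and avoid extending the reaction. Insufficient linkage calls for another reagent before a higher dose.

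Either way, he needs a short time series and an untreated aliquot. A denaturing gel, loaded without heating any formaldehyde samples, will identify the least treatment that joins the subunits adequately. He should then compare treated and untreated size distributions in matched buffers and reject conditions that add larger particles. The control also shows whether oligomers were there from the start.

The dose guidance comes from X-ray scattering on a small range of proteins. To confirm shape in his own, he should overlay background-subtracted X-ray curves and require no added intensity below about 0.5 nm⁻¹. I would not rely on gel filtration to rescue the existing sample, since that remedy is untested.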